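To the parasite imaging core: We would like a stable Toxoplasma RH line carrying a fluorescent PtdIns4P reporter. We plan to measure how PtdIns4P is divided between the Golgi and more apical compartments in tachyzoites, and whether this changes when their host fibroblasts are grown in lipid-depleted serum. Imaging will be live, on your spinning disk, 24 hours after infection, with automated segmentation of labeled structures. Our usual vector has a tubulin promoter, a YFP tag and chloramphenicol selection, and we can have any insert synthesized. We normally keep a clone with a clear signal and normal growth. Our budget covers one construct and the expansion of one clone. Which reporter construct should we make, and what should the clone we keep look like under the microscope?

Because you are measuring how a lipid is divided between compartments, the probe must not favor one for unrelated reasons. The familiar FAPP1 and OSBP PH domains also bind Arf1, so they could exaggerate the Golgi share. The P4M domain of Legionella SidM recognizes PtdIns4P without that partner and should work in the parasite cytosol.

Binding strength comes next. A very weak probe would miss small pools, but tighter binding helps only up to a point. Tandem P4M would give crisper images while being more likely to shield the lipid from its normal partners and stay bound as levels fall. A single domain should follow changes more faithfully, at the cost of cytosolic background.

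Expression has a similar limit. Too little defeats segmentation, while too much can fill the available sites, obscure small structures and disturb trafficking. The tubulin promoter is strong, so your usual clear, bright clone could already be too high, and normal growth would not exclude that. A much weaker promoter, however, risks leaving your only construct invisible. Random integration should provide a range of brightness from which to choose.

YFP will face the cytosol, so acidic organelle interiors should not quench it. Chloramphenicol selection is no particular concern, and at 24 hours the vacuoles should still be small enough to resolve individual parasites.

I would make a single, codon-optimized P4M domain fused to YFP through a flexible linker in your existing vector. Image candidates in the cloning plate before expansion, and keep the dimmest that segments reliably. Look for a compact Golgi signal just apical to the nucleus, distinct signal farther forward and a visible cytosolic haze, with similar brightness between vacuoles. Some peripheral labeling would be plausible, but pass over clones with swollen structures or brilliant clumps, however well they grow. I am fairly confident in this choice, though less sure how strongly the apical pools will show.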